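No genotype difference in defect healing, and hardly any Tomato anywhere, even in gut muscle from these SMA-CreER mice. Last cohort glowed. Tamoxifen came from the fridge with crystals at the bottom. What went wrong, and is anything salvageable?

Most likely the tamoxifen came out of solution and the mice were underdosed. Gut smooth muscle should label strongly, so this cohort probably had little deletion and can't tell you whether the gene affects healing.

1. Rule out detection by imaging old and new gut together. If processing differed, try anti-RFP staining, since paraffin embedding or poor fixation can lose native signal.
2. Regenotype for Cre and the reporter to exclude a breeding error.
3. Dissolve fresh tamoxifen at 20 mg/mL in corn oil, shaking at 37°C in the dark until clear. Use it within a few days and check for crystals before every dose.
4. Give two or three spare littermates your previous regimen, or 75 mg/kg IP daily for five days, and examine gut a week later. Bright signal implicates the old preparation. If it stays dark, try a new powder lot and return to proven breeders.

If staining reveals widespread Tomato, the comparison may stand, provided you confirm deletion of your gene in the injured tissue. Otherwise, the samples still provide baseline healing and variance for sizing the repeat. Uninjured mice can be redosed, but dosing after injury won't recover the early healing window.

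Next time, check one induced littermate's gut before operating on the rest.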